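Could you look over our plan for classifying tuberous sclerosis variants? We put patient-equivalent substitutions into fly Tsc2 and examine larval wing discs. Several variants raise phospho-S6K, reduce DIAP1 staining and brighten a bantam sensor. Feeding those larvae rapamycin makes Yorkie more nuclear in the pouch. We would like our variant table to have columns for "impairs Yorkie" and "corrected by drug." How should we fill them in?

The usual approach is to score DIAP1 and bantam as two independent witnesses to Yorkie activity, but excess TOR can lower both while Yorkie keeps working. Your drug readout is also ambiguous, because TOR inhibition can leave Yorkie more nuclear and less phosphorylated, yet less bound to targets and less active. I would proceed this way.

1. Put fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter separately into each variant and the wild-type control. Image drug and vehicle groups with identical settings. These measurements should decide both columns.
2. Include Yorkie knockdown to establish that each reporter can register a loss. Never score from ex-lacZ alone, since it can miss milder TOR inhibition.
3. Compare DIAP1 staining with the diap1 reporter. Less protein with steady transcription suggests a route that bypasses Yorkie.
4. Record localization and S168 phosphorylation only beside the matching reporter values.
5. Resolve conflicts by Yorkie chromatin immunoprecipitation at diap1 and bantam. Collect 150–200 discs per genotype and treatment, with IgG, an unrelated locus and Yorkie knockdown as controls. Normal diap1 enrichment is only two- to threefold. For a low-TOR reference with enough tissue, induce inhibition throughout grown discs 8–10 hours before dissection.
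6. Stain the high-TOR variants for active caspase, since death can conceal extra growth. Restore DIAP1 or bantam at a level that does not enlarge normal discs, and see whether overgrowth emerges.

Enter "impairs Yorkie" only where reporters fall, ideally with reduced occupancy and steady unrelated genes. Enter "corrected" only if that deficit recovers. Otherwise, list the DIAP1 and bantam decreases as probably Yorkie-independent.

The evidence for independence is limited and mostly qualitative, so let each variant's reporters decide. Keep the table's claims to fly wing discs, as even other fly tissues need not show the pouch's nuclear accumulation.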